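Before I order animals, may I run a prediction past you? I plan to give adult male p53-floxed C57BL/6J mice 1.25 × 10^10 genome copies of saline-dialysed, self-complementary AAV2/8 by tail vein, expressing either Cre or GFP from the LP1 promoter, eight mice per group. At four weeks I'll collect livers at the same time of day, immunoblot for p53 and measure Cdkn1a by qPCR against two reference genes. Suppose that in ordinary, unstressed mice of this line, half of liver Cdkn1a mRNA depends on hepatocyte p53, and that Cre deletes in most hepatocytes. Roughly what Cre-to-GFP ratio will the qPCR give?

I start with the arithmetic. Half of the Cdkn1a mRNA is independent of hepatocyte p53 and stays, while the other half falls in proportion to deletion. Deleting in 70 to 90% of hepatocytes leaves 0.65 to 0.55 of the total.

That assumes the GFP mice resemble unstressed mice, so I wonder whether the vector itself raises p53. AAV can provoke a DNA damage response, particularly in dividing cultured cells at high doses. AAV8 delivery, though, is well suited to quiescent adult mouse hepatocytes, which is exactly what I have here. The dose is modest, roughly 5 × 10^11 genomes per kilogram, the preparation is dialysed, and four weeks lets early responses subside. The vector would have to double p53-dependent expression to pull the ratio down to about 0.4, and I think a sustained effect that large is unlikely.

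I also need the old protein and mRNA to have disappeared. Both turn over within hours, so four weeks is ample, and matched collection times deal with Cdkn1a's daily rhythm.

I would expect a Cre-to-GFP ratio of roughly 0.6, approaching 0.5 with near-complete deletion. That is a shift of about 0.7 to 1 qPCR cycle.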